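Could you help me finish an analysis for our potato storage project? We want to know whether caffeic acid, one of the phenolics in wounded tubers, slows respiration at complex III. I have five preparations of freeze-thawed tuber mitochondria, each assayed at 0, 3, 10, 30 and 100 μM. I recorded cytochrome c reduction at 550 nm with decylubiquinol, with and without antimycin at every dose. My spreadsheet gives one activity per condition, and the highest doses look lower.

Start by finding out which of your two cuvettes changed. Caffeic acid can donate electrons, so it may speed up cytochrome c reduction in the antimycin cuvette. Your spreadsheet assumes that this background is just as fast when complex III is working, but the two routes compete for substrate. Calculated activity can therefore drop without inhibition, despite your matched blanks. Here is how I would proceed.

First, recover the initial slopes for every preparation and dose. Keep separate columns for the total rate T, the antimycin rate B, and S = T − B.

Second, subtract each preparation's own vehicle values, and put confidence intervals on those changes across the five preparations. The identity ΔS = ΔT − ΔB tells you how much of the loss comes from each cuvette.

Third, draw all three dose curves in your main figure, using the same absolute units. Your conclusion rests on this comparison. A declining T over a flat B supports inhibition. A flat T over a climbing B points to interference. If the curves approach each other from both sides, you may have both. Call T flat only if its interval excludes a meaningful decline.

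Fourth, if B climbs, leave out the mitochondria and mix caffeic acid with cytochrome c, with quinol, and with both. Finding nothing will not exclude a bypass that needs mitochondrial material.

Fifth, measure oxygen consumption before concluding anything about catalysis, since a side reaction might also be covering real inhibition.

If background accounts for the loss, write that the antimycin-sensitive rate decreased because the insensitive rate increased, suggesting nonspecific electron transfer and leaving inhibition unproven. If B is stable and the enzyme-free mixtures show no compound effect, your original calculation is adequate. Evidence on this interference is limited, so let your own dose series tell you whether and where it begins.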